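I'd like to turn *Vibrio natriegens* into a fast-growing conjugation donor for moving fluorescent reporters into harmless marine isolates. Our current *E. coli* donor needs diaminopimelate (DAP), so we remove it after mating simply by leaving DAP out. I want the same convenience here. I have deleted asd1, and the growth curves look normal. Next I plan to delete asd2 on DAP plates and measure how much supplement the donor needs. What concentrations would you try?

Put a tightly regulated copy of asd1 into the strain before deleting asd2, then switch it off to learn whether DAP can support your donor at all. In *V. natriegens*, feeding DAP does not seem to compensate for lost synthesis, perhaps because too little enters the cell. Your present plan would probably leave you with no mutant to titrate. The normal growth curves show only that Asd2 is doing the job.

1. Build a curable helper with asd1 under a promoter that shuts off well. Leave out the asd2 homology arms and any guide target, and choose an origin and marker compatible with your editing plasmid.
2. Introduce it into the single mutant and keep expression on continuously.
3. Delete asd2 on normal salt-supplemented medium, selecting for both plasmids. Alongside, edit an empty-vector strain on 0.25 g/L DAP. If only the helper strain gives deletions, the editing works and rescue is the likely obstacle.
4. Identify mutants by PCR from beyond the arms and by sequencing, confirming that both chromosomal genes are gone. They will not need DAP while the helper is expressed. Cure the editing plasmid.
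5. Wash the cells, shut expression off and compare growth at, for example, 0, 0.05, 0.25 and 1 g/L DAP. Supply lysine, threonine and methionine throughout, since their synthesis also requires Asd. Include a culture with expression left on.
6. Passage the cultures to dilute out leftover enzyme. If the switched-off culture keeps growing without DAP, suspect leaky expression and fix that before interpreting the rest.

This test is worth doing because the warning rests on failed constructions in one background, without uptake measurements. If you see sustained, DAP-dependent growth, try curing the helper on that medium. Otherwise, keep your *E. coli* donor or choose another counterselection.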